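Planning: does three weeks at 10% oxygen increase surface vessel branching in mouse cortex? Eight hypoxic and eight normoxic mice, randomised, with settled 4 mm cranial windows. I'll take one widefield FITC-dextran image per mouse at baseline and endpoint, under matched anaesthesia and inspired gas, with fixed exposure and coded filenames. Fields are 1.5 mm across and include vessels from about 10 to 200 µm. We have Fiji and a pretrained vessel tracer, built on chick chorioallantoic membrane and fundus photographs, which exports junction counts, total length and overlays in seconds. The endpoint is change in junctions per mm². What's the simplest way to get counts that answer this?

The tracer is tempting because it would finish in minutes, and vessels look broadly similar across tissues. Its training images differ from mine in contrast and background, but inversion might deal with much of that. If it simply missed a constant fraction of junctions, I could still compare changes between groups. What matters is whether hypoxia would change its mistakes.

It plausibly would. Three weeks at 10% oxygen can widen vessels, make them more tortuous and raise haematocrit. Matching anaesthesia and inspired gas controls acute tone, but doesn't undo those adaptations. Wider small vessels may become detectable for the first time, while more red cells displace labelled plasma and absorb light, altering contrast despite fixed exposure. Large vessels with uneven filling can also be traced with false spurs. Any of these could shift the count in hypoxic mice alone, and coded filenames wouldn't prevent it. Thresholding and skeletonising in Fiji would have the same weakness.

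Crossings make this worse. Pial arteries pass over veins, and in a single projection a tracer can score each overlap as a junction. More winding vessels could therefore look more branched. By eye I can usually follow each vessel through a crossing, and check whether an apparently new branch was already faintly present. Window clouding worries me less, since the windows are settled and the controls age equally.

How much work would automation really save? I have only 32 images, each about 2.25 mm². At perhaps fifteen minutes apiece, that is a day's counting. Validating the tracer across both groups and timepoints would require hand counting a good share of them anyway.

I'll count true branch points manually with Fiji's multipoint tool, on the shared area of each mouse's aligned pair, with group and order hidden. I'll fix the rule for excluding crossings beforehand, then compare one change per mm² for each mouse. Tracer bias is only a risk, but I'm fairly sure counting is the shorter route to a believable answer.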